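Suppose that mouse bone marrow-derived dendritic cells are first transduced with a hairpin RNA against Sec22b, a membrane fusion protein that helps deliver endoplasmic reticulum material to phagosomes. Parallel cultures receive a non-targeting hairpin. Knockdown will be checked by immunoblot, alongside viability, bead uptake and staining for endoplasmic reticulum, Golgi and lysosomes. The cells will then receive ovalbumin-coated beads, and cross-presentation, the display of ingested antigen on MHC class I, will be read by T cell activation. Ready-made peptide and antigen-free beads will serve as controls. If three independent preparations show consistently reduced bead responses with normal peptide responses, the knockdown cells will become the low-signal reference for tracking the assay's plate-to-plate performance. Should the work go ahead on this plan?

What do these cells have to do to be a useful reference? They need to give a reproducibly low response to antigen on beads while remaining able to stimulate T cells. My first concern is that a single hairpin can silence unintended genes, and neither an immunoblot nor a non-targeting control excludes that. It would matter if the aim were to prove that Sec22b is required for cross-presentation. But a reproducible reduction serves equally well for tracking plates whichever transcript causes it, so a rescue experiment would not change the decision.

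Could the low signal just reflect sick cells? Sec22b works in the early secretory pathway, so its loss might disturb organelles or the delivery of MHC class I to the surface. Viability, bead uptake and organelle staining address gross damage, while ready-made peptide tests whether the cells can still display antigen and activate T cells. A high peptide dose could conceal a modest defect, but that again affects the mechanistic explanation more than the usefulness of the reference.

Is a primary culture steady enough for this role? Reference materials are ideally uniform, whereas marrow cultures contain a mixture of dendritic and macrophage-like cells, and transduction itself can alter maturation. The parallel non-targeting cultures share those influences. Requiring consistent results in three independent preparations also tests directly whether the reduction survives culture variation, and plates run from one preparation share the same cells.

Might the response be so low that it says nothing about a plate? Antigen-free beads define the background, and the non-targeting cells define the full response, so the position of the knockdown within that window will be visible. Even a value near background would be a usable low reference, since it would rise if nonspecific activation crept in.

The work should go ahead as planned. I am fairly confident that cells meeting the stated criteria will serve this purpose, which depends on consistent behaviour and needs no claim about mechanism.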